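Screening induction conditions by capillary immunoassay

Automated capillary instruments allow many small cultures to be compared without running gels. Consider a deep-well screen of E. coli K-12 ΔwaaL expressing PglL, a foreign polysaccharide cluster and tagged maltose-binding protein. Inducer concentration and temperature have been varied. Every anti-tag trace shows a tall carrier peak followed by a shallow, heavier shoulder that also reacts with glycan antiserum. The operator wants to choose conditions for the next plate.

Every well shares one untested factor, the host. Although K-12 makes no O-antigen, its leftover O-antigen genes can suppress glycosylation, and deleting waaL leaves them in place. Using unsaturated, baseline-corrected traces, divide the glycosylated area by the total carrier area. If this fraction is high, keep the strain. If it is low, try removing wbbH through wbbL before screening further, then compare both hosts under identical conditions, including purified sugar yield. A minor glycoform can become the main product, but few systems have been examined, so let your own comparison decide.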